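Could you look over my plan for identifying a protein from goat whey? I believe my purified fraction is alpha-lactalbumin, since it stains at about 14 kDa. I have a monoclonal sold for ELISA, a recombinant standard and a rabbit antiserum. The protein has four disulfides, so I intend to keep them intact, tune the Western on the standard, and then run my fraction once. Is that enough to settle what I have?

Tuning a blot on the standard is customary, but it only establishes conditions for the standard. Monoclonal 1C4, for instance, recognizes non-reduced recombinant Ara h 2 yet can miss the natural roasted-peanut protein until it is reduced. Neither disulfides nor ELISA performance can choose your buffer, so let the whey fraction choose it.

Divide both fraction and standard between SDS sample buffers giving either 75 mM final DTT or none. Heat for 10 minutes at 95 °C, then run 2 µg per lane with a gap between treatments. Make three gels, one for Coomassie, one to blot with the monoclonal and one to blot with the antiserum.

Keep whichever treatment lets the monoclonal detect the goat protein at the expected size. That band supports identity even if the other treatment gives nothing. Where only stain and antiserum succeed, question the epitope before the purification.

The peanut example concerns a single antibody, and yours may really need intact disulfides, which is why you should try both.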